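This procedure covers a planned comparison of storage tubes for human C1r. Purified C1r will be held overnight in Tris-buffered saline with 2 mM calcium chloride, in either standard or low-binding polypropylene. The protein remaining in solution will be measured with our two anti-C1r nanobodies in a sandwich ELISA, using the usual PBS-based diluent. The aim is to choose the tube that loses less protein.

1. Confirm what is in the sample, since that determines the diluent. This pair needs EDTA to detect C1r in serum, possibly because C1r is obscured there within the C1 complex. These tubes contain no serum, C1q or C1s, and the pair detects purified C1r, so ordinary diluent is appropriate.

2. Leave the storage buffer as planned. Both nanobodies bind in calcium, so its presence alone is no reason to add a chelator.

3. Prepare standards from a fresh aliquot of the same C1r stock, matching the final buffer to that of the diluted samples. This keeps buffer differences from looking like storage losses.

4. Assay three tubes of each type at two dilutions, in duplicate, alongside blanks. Separate tubes reveal variation in storage, while two dilutions help place readings within the curve.

5. Correct for dilution and divide by the starting concentration, which gives the fraction recovered from each tube.

6. Use these readings in ordinary diluent, without EDTA, to select the tube type with the better recovery.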